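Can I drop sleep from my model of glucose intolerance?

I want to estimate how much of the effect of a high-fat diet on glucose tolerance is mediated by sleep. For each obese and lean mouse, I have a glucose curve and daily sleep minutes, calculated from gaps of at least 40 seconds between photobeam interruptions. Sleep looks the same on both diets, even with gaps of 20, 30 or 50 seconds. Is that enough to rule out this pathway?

No, because your mediator may not measure sleep. Diet-induced obese mice sleep roughly one to two hours more per day by EEG, and photobeam scoring can hide that excess. All four of your thresholds fail to match EEG, so their agreement settles nothing.

Report the counts as locomotor activity, by light phase and in two-hour bins, and describe mediation by sleep as untested. Don't substitute counts for sleep, since diet can shift sleep without shifting activity to match. Fit the model once you have EEG/EMG and glucose measurements from the same animals.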